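Whatever is collected along with a structure tends to be recorded as part of it. A dissected lymph node comes with a capsule and vessels in which bacteria lodge. Plate the whole thing, and those bacteria are tallied as having penetrated the immune tissue, although they stopped at its edge.

Similarly, a wild tsetse fly comes with the remains of its last meal. Test the entire insect for parasite DNA, and a fly that merely drank infected blood is tallied as infected. Neither error shrinks with more specimens.

**Exercise**

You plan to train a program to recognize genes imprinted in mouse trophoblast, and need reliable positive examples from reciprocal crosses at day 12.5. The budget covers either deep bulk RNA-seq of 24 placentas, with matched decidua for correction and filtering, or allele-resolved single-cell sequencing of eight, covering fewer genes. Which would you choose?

**Solution**

The bulk design treats everything in the dissected piece as fetal. Maternal cells bordering invasive trophoblast come along as the capsule and the meal do, and their genes look maternal in every replicate of both crosses. The program could end up learning the features of uterine genes.

Matched decidua seems to answer this, and can restore 50:50 across the genome. However, the border cells are probably so scarce in that reference that their specialized genes escape both subtraction and filtering. Strong reciprocal bias in the survivors doesn't establish any preference in trophoblast.

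Choose the single cells, since these tissues can't be parted as neatly as a fly's head and abdomen. Verify each trophoblast cell's fetal genotype from paternal alleles across many genes, exclude doublets and account for ambient RNA. Label a gene as imprinted only if those cells show replicated parental bias in both crosses.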